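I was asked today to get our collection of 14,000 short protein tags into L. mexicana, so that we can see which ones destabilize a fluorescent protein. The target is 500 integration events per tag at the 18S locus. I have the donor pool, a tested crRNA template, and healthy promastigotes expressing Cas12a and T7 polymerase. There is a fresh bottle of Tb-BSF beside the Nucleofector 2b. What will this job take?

Each independent transfectant arises when DNA enters a surviving cell and integrates, and later growth only copies it. Cas12a helps integration, but Tb-BSF would leave me roughly 20-fold below the Lonza Basic Parasite Nucleofector kit. I will therefore combine cutting with the kit, using its cuvettes, program X-001, and 120 µL containing 10⁸ cells and 10 µg each of donor and crRNA template. At around one transfectant per hundred cells, seven cuvettes suffice. Since that expectation rests on a single laboratory, I will confirm it by limiting dilution first.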